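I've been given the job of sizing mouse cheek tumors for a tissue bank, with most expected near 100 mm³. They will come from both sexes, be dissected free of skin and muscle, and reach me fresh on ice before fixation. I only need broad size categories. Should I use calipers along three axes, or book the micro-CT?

Shrinkage in formalin is the obvious worry, but I'll be measuring before fixation.

What gives me pause is treating an outer dimension as the size of one tissue. Any measurement that also takes in neighboring material overstates a small target. In a living mouse's cheek, calipers catch so much muscle that 100 mm³ can mean virtually no tumor, and baselines call for imaging.

But the muscle has to be between the jaws for that to happen, and mine will have been cut away. A scan would have no surrounding tissue to exclude.

Calipers will do. I'll blot each specimen, measure three perpendicular diameters without squeezing, multiply their product by π/6, and assign its category before it goes into fixative.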